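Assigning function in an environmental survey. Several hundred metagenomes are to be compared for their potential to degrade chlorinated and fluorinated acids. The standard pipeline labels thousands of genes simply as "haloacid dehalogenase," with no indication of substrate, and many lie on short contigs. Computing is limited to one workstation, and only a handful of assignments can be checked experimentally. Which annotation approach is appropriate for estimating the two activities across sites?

I would use a small, curated set of profile HMMs, followed by phylogenetic placement and active site checks. This runs on a workstation and gives a reasonable estimate of dechlorination potential, but defluorination needs confidence tiers because it can differ between close relatives.

1. Collect experimentally tested enzymes, including those that fail to defluorinate. Build separate models for the HAD superfamily L-2-haloacid dehalogenases, the unrelated DehI family, and the fluoroacetate dehalogenases, which are alpha/beta hydrolases. Include phosphatases and epoxide hydrolases as decoys.

2. Search all predicted proteins with HMMER, since the existing label will miss many fluoroacetate dehalogenases. Start at an E-value of 1e-5, then set bit score cutoffs using withheld references and decoys.

3. Cluster hits at 95% nucleotide identity and place the translated representatives on reference trees with EPA-ng to assign families. Check the catalytic residues.

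4. Classify genes as probable dechlorinators, probable defluorinators, possible defluorinators or unresolved, allowing both activities for one gene. Keep HAD defluorination at "possible" even when the branch and pocket match a tested positive, because it depends partly on residues outside the active site, including the C-terminus. Rank complete HADs with a random forest trained on aligned, full-length sequences of tested ones. This is only lightly validated, so use it only if it beats nearest homolog assignment on withheld sequence clusters.

5. Cut references to your typical fragment lengths to find where classification fails. Count fragments missing diagnostic positions as unresolved, and leave defluorination unresolved for HADs missing their C-terminus.

6. Map reads to the catalogue and normalize by gene length and single copy marker abundance. Compare sites using both strict and inclusive assignments, and trust differences that survive both.

Spend your experiments on complete genes from abundant, uncertain clusters whose reassignment would change the site ranking. Test each on chloroacetate and fluoroacetate at about 10 mM, alongside a known defluorinase and an empty vector control.

If assembly quality varies greatly between sites, search reads directly with DIAMOND against the same references and decoys, accepting mostly family level resolution. Structure prediction is worth reserving for checking the folds of your experimental shortlist. Report the results as genetic potential for simple haloacids, since fluoroacetate activity does not imply degradation of trifluoroacetate or longer perfluorinated acids.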